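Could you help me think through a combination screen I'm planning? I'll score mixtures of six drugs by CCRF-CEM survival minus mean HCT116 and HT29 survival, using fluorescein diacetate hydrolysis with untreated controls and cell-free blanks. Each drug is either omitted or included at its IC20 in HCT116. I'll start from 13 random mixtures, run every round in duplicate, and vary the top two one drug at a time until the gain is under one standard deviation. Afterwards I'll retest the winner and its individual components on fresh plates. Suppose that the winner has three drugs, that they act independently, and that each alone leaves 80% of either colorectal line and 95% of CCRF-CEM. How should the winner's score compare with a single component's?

Independent action means that surviving fractions multiply. A single component leaves 95% of CCRF-CEM and 80% of the colorectal cells, giving a score of 15 percentage points. Three together leave 0.95³, or 85.7%, of CCRF-CEM and 0.80³, or 51.2%, of each colorectal line.

Fixing each drug at one concentration could miss a more selective dose ratio, and the missed gain might be substantial. That limits any claim to have found the best possible mixture. It has no effect on this comparison, however, because the winner and its components are tested at the same concentrations, for which the individual effects are given.

Choosing the highest of many noisy scores also tends to flatter the winner. The retest on fresh plates removes that selection bias, so the retest values are the ones to compare. Ordinary assay errors of roughly a few points are small beside the expected gap of nearly 20.

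The winner should therefore score about 34.5 points against 15 for a single component, an advantage of about 19.5 points, or 2.3-fold. This falls short of the 45 obtained by adding three single scores because each drug acts only on the fraction left by the others. The improvement is exactly what independence predicts and would not be evidence of synergy.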